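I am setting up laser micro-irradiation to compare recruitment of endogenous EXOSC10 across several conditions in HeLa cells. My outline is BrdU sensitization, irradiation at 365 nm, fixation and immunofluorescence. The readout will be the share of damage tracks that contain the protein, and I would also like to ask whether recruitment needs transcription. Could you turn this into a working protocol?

EXOSC10 is strongly concentrated in the nucleoli of HeLa cells, which makes its laser stripes difficult to image. Your outline therefore risks producing tracks you cannot score. The step to add is 1 h of 40 nM actinomycin D before irradiation, after which the protein is more nucleoplasmic and its stripes are more pronounced.

1. Sensitize two pilot dishes with BrdU. Give one the drug and the other vehicle for the final hour.
2. Irradiate both, fix at 30 min, and stain for EXOSC10 and γH2AX, which locates the damage.
3. Image with the same settings, taking in neighbouring cells that the laser did not touch.
4. Omit the drug if the vehicle stripes are already distinct. Otherwise, adopt it provided that stripes improve and γH2AX does not increase.
5. Adjust only if needed. Try less if γH2AX goes up, or if EXOSC10 leaves the nucleoli but makes no stripes. Try slightly more only if it remains nucleolar. The optimum is not known, but the dose must stay low: 40 nM acts preferentially on RNA polymerase I, and inhibiting polymerase II impairs recruitment.
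6. Apply the chosen preparation to every condition. In 20–30 cells per preparation, calculate 100 × EXOSC10-positive γH2AX stripes ÷ all γH2AX stripes.
7. Test transcription dependence with 10 µM triptolide for 30 min before irradiation, against its vehicle. If you have adopted the low-dose actinomycin D, give it to both groups. Expect fewer positive stripes with triptolide.

Release from nucleoli probably explains the better images, although the drug might also boost recruitment, for instance by adding damage. Report the percentages as those of pretreated cells, and add a drug-free group if you move on to kinetics or repair.

Book the two-dish pilot first, and if it favours the drug, run the whole comparison with matched pretreatment.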